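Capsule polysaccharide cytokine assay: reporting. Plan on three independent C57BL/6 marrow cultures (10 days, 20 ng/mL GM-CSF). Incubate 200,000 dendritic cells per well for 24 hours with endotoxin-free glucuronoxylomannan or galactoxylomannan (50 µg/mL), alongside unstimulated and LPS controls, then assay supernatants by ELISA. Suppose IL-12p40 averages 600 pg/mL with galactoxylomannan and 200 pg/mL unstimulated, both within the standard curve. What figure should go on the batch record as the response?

I have two readings, and I need to separate what the cells release anyway from what the treatment adds. Marrow cells grown in GM-CSF commonly secrete some IL-12p40 without deliberate stimulation, so the 200 pg/mL is a believable baseline. With cell number, volume and incubation time matched, I can subtract it from 600 pg/mL. Both readings lie within the standard curve, and the material is endotoxin-free, so I have no reason to discount the difference.

I do wonder whether 50 µg/mL is too little to stimulate the cells fully. A higher dose might give more cytokine, and one concentration cannot tell me where the plateau lies. But that would only change my entry if the record asked for the maximum possible response. This assay measures the response at a specified dose, so even a doubling at some higher concentration would leave the figure valid. The dose is also plainly sufficient to lift secretion to three times the baseline. I just need to state it beside the result.

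I also want the analyte named exactly. The p40 subunit occurs alone and in both IL-12 and IL-23, so labelling it simply as IL-12 could suggest bioactive p70, which this ELISA does not establish. That affects the wording without altering the number.

I would record a net IL-12p40 response of 400 pg/mL above the unstimulated control, for galactoxylomannan at 50 µg/mL over 24 hours with 200,000 cells per well. Beside it I would enter the underlying means of 600 and 200 pg/mL, a threefold level, and the spread of the three paired differences. The LPS result belongs on the record separately as the positive control.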